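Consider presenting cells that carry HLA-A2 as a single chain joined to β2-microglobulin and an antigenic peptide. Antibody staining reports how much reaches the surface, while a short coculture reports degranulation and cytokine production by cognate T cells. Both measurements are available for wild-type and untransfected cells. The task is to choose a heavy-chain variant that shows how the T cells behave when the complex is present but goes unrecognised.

Activation rises with ligand density and recognition per molecule. Isolating recognition therefore requires holding density constant, and because T cells detect weak ligands, recognition must essentially vanish. K66A can violate both conditions, leaving activity and reducing expression despite peptide tethering. V152E, in mature-chain numbering, can satisfy both, so build it into the cognate trimer first. Since only two unrelated specificities support this choice, test where leftover recognition shows best, at high density matched to wild type. Require untransfected levels of CD107a, IFN-γ and TNF after three hours.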